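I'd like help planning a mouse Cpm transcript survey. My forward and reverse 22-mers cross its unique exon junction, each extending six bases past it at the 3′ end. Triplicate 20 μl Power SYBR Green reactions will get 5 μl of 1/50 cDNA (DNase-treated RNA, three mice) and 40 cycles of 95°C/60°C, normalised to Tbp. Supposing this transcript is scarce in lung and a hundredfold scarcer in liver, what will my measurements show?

The primer positions determine what can amplify. The forward primer covers 16 bases before the junction and six after it. The reverse covers 16 after it and six before it, on the opposite strand. Their final 12 bases are therefore perfectly complementary, with both 3′ ends ready for extension.

Ordinary primer dimers arise from a few chance matches and often appear too late to matter. This overlap is much more serious. Although a 12-base duplex may melt below 60°C, each reaction contains roughly trillions of primer molecules, so even transient pairing will produce far more template than a scarce transcript supplies. Hot-start polymerase protects only until activation.

Extension gives a 32-base-pair product (22 + 22 − 12) that carries both complete primer sites, amplifies efficiently and binds SYBR Green. It is also identical to the product from genuine cDNA, so a single melt peak, correct gel size or even sequencing would not distinguish them.

Lung, liver and no-template wells will most likely give similar, fairly early Cq values with tight triplicates. The hundredfold difference will be hidden, and any differences after normalisation will mainly reflect Tbp. The pair needs redesigning: keep one junction-spanning primer and move the other into a flanking exon, giving about 80 to 150 base pairs without 3′ complementarity. Confirm clean no-template and no-reverse-transcriptase controls, and establish efficiency and the quantification limit by dilution. Liver should then run about 6.6 cycles behind lung at equal input, and may need less dilute cDNA or reporting as below quantification.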